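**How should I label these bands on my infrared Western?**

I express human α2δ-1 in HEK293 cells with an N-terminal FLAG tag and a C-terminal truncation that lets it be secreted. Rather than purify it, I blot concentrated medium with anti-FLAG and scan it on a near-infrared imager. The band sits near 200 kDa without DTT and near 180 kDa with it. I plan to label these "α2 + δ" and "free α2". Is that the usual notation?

**Best answer**

Such a pair of bands can arise when δ departs, but also when the chain stays whole. This kind of secreted construct runs about 20 kDa lower after reduction even when mostly uncleaved, for unknown reasons. Your FLAG tag stays with the large band either way.

Before labelling anything, probe both lanes with a δ-specific antibody, or express a C-terminally tagged version. The deciding observation is whether the reduced 180 kDa band still carries the C-terminus. If so, it contains uncleaved protein. Keep the 25 kDa region on the blot, since released, tagged δ runs there. Weak signal there beneath a strong upper band suggests minor cleavage.

Then purify some protein and compare its MALDI-TOF mass with and without reduction. Losing δ removes about 11 kDa plus glycans, whereas an uncleaved chain stays within about 0.1 kDa. If blot and mass disagree, repeat the reduction under denaturing conditions.

For now, label the bands by apparent size and describe the protein as probably mostly uncleaved, pending those checks.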